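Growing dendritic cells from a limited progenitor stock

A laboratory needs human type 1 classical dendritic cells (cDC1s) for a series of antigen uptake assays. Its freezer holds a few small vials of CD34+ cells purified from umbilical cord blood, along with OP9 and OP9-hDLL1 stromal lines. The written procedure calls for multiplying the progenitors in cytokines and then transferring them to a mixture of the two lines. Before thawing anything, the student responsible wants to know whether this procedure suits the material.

Follow the written procedure, expanding in cytokines first and differentiating on OP9 with OP9-hDLL1 afterward. The source of the progenitors decides the matter, and cord blood is a source for which this sequence was developed.

Trouble can arise when the same sequence is applied to blood from adults who have received no mobilizing drug. Those progenitors may fail to multiply without feeders and may grow poorly when the stroma is entirely OP9-derived. They can do much better when seeded directly onto irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Results for that material vary between laboratories, and they give no reason to abandon a useful expansion step for cord cells.

Check the procedure in your own hands with one vial. Count viable cells before and after expansion, then count XCR1+CLEC9A+ cells at harvest. CD141 is insufficient by itself, since monocytic cells in culture can also carry it. Divide the number of cells the assays require by the product of gated yield per starting progenitor and sorting recovery, and thaw accordingly.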